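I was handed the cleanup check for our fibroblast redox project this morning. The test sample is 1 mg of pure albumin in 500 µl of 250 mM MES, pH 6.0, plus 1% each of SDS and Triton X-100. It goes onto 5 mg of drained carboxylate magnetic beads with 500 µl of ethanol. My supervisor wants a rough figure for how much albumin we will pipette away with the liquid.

I should leave the pH alone and quote a loss of roughly a tenth or less, meaning up to about 100 µg. My instinct says albumin tolerates ethanol and negative beads repel it, so most should stay dissolved. But this is SP3, and the albumin is denatured. Ethanol probably aggregates it onto the beads while the strong buffer screens charge. I'll confirm my estimate using standards in the same solvent mixture, taking supernatant concentration times volume over input. With about 1 ml of liquid, I'm looking for 0.1 mg/ml or lower.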